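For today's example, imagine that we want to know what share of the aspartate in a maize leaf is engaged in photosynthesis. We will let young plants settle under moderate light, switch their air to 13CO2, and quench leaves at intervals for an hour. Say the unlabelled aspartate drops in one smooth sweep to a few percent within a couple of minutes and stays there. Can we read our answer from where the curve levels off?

Before trusting a level stretch of curve, ask what had time to become labelled on the way there. With malate, that question matters. In maize at this sort of light, some malate takes up label slowly, and the value at 30–60 minutes can be double the early estimate or more. There you would treat the plateau as a ceiling, regress unlabelled malate on unlabelled aspartate, in percent, over the first 20 seconds, and subtract the intercept from 100, assuming that active malate keeps pace with aspartate. You would also compare the two answers, because labs differ in how much of a gap they find.

Now look at our curve. We are measuring aspartate itself, and it falls in a single quick phase almost to zero. There is no slow second decline to swell the answer, and hardly any unlabelled material left to supply one.

So do the ordinary thing. Average the unlabelled percentage across the flat stretch, subtract it from 100, and conclude that nearly all the aspartate is active.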